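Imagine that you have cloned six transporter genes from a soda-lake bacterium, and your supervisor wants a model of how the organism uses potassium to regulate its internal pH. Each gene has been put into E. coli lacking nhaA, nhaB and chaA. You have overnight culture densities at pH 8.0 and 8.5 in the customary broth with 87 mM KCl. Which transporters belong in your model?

Every arrow you draw depends on a yes or no that those cultures cannot reliably give. Added potassium lets the host grow at pH 8.0 by itself, so you may include bystanders. At pH 8.5 even a real antiporter can fail to rescue, so you may lose true members.

So repeat the screen at pH 8.0 and leave out the KCl. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris, adding no sodium or potassium salts or hydroxides. The nutrients bring enough potassium. Grow starters in the pH 7.0 version to OD600 1.0, dilute a hundredfold, and wait 24 hours at 37 °C, because rescue may start late.

Everything must grow at pH 7.0. At 8.0, a known K⁺/H⁺ antiporter must rescue, while the empty vector and a Na⁺(Li⁺)-only antiporter must fail. Few transporters have been tested this way, so let those controls judge your batch.

Finally, retry negatives with 87 mM KCl in case their affinity is low, and confirm positives in everted vesicles. Then draw your model.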